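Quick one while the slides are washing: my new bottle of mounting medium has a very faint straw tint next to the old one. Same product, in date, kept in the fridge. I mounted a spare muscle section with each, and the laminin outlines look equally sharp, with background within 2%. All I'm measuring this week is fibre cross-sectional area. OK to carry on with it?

Yes, carry on. Fibre cross-sectional area depends on seeing the boundaries clearly, and your side-by-side test shows that the outlines are just as sharp and the background is effectively unchanged. A faint straw tint is commonly just lot variation or slight oxidation of the antifade, and it won't affect that measurement.

Note the lot number and the date you switched, keep the bottle capped and dark in the fridge, and mount today's slides as usual.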